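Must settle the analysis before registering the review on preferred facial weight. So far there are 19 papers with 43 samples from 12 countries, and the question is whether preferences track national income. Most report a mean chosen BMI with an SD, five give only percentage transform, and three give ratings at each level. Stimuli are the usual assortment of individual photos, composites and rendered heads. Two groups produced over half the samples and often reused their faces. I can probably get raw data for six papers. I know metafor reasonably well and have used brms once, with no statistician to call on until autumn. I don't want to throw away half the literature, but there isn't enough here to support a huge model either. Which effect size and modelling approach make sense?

I'd use raw mean preferred BMI, with sampling variance SD²/n (n being raters), in a multilevel meta-regression in metafor.

1. Convert percentage transforms where the BMI anchors are known. For ratings at each level, estimate the peak with a quadratic, bootstrapping raters where you have raw data, and add these only in a sensitivity analysis. Prioritise those eight papers for data requests, and summarise anything unconvertible narratively.
2. Fit rma.mv with REML and random intercepts for country, paper and sample within paper. Use log GDP per capita (PPP, collection year) plus one covariate, photographic versus rendered stimuli, since format could masquerade as income. Young men's faces can be set over a BMI unit heavier in 3D front and angled views than in frontal photographs. That may not hold for other faces or displays, so record the views shown and estimate the offset from your data.
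3. With only 12 countries, test income on about 10 degrees of freedom and emphasise the interval.
4. Register sensitivity checks that replace paper with face set, omit each country and each big group, keep only frontal photographic stimuli, and adjust for the midpoint of the offered BMI range, which can pull choices towards it.
5. Estimate the slope separately within papers that used identical stimuli across countries, as this is your cleanest evidence.

Before registering, tabulate income against format and lab, because no model can separate them if they barely overlap. Name brms, with the same structure and half-normal priors of scale 1 BMI unit on the SDs, as your fallback if the variance components are poorly identified.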